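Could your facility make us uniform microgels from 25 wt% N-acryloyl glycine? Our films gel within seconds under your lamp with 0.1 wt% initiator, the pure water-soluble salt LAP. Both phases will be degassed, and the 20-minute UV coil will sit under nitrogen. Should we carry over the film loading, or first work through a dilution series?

Oxygen inhibition is the usual concern with droplets, but your degassing and nitrogen cover that.

An ample dose borrowed from another format does make me pause, because harm can outgrow benefit as a treatment intensifies. Strong UV, for instance, can yield fewer bacterial mutants than weak UV, probably by killing them.

In our work, the trap is dispersible TPO powder, which is 95% surfactant. At 0.1 wt% it spoils uniformity, probably by lowering interfacial tension until the nozzle jets, so we start it at 0.001 wt% and let time complete the cure.

That problem requires surfactant to arrive with the initiator, and pure LAP has no such carrier. Your films also show that this amount doesn't hinder gelation, and the coil allows well over ten times their gel time. Carry over the 0.1 wt% loading, and we will set the flows for steady dripping as usual.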